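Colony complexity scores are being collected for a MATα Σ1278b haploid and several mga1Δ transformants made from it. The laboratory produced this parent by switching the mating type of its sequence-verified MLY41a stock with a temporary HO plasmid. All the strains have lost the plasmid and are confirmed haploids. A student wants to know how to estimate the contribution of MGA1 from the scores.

Start with what determines a colony's score. As a rough model, since scores are ordinal, write

S = B − aA − rR − dD − iRD.

B is the wild-type MATa score. A, R and D equal one for MATα, defective RIM15 and the deletion, respectively, and zero otherwise. The coefficients a, r and d are their separate costs, and i is the extra loss when both genes are defective.

A parent and its knockout share A and R, so subtraction gives

S(parent) − S(knockout) = d + iR.

The modest mating-type cost cancels, as does r, but the interaction survives. This matters in MLY40α, which carries the RIM15 nonsense allele 1216G>T. There r is small, so the parent looks normal, while i is large relative to d for mga1Δ and tpk2Δ. Isolating d requires a RIM15⁺ parent.

This parent, although MATα, came from verified MLY41a, and switching mating type leaves its intact RIM15 untouched. Thus R = 0, and the usual difference estimates d. Grow the strains together on yeast extract and peptone agar with 0.5% glucose, score blind on day six, and compare them directly.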